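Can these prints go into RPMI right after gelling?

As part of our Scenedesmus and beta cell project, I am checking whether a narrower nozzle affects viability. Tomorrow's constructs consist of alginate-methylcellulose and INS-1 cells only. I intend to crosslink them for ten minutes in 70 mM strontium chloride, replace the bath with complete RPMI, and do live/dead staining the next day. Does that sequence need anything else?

Your sequence is fine. An intermediate five-minute soak in TRIS-phosphate algal medium matters when a print contains Scenedesmus, which can gradually die after passing straight from strontium into RPMI-based medium. Its purpose is to protect the algae, and tomorrow's prints contain none.

Remove the crosslinker, add warm complete RPMI, and incubate at 37 °C with 5% CO₂ as usual. Print controls through your standard nozzle from the same ink batch, give them identical bath times, and compare the live fractions the following day.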